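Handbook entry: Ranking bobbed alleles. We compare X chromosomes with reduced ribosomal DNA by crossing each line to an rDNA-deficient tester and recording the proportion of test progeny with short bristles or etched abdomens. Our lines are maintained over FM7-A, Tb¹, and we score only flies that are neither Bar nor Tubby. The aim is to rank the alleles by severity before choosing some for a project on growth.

1. Do not test directly from these stocks. FM7-A is an X;4 translocation, and its rDNA and essential X tip ride on an unmarked fourth, Ts(4). Non-Bar, non-Tubby progeny can inherit this extra rDNA, making severe alleles look mild.

2. Transfer each allele to a different balancer, such as fluorescent FM7c. FM7-A males die without Ts(4), so they cannot be made homozygous for a replacement fourth.

3. Introduce a recessively marked fourth and make it homozygous. This is the step that removes Ts(4). Outcrossing alone is unreliable, because flies with normal X chromosomes tolerate one or two copies unnoticed.

4. Write both translocation pieces into the transfer crosses, and set up spare vials. Survival depends on which pieces a fly inherits, so textbook ratios cannot be assumed for X or fourth-chromosome markers.

5. Use a tester with no FM7-A ancestry, or clean it in the same way, since either parent can contribute Ts(4).

6. Rank the alleles using the cleaned lines, and repeat earlier tests, whose normal-looking flies may have been rescued.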